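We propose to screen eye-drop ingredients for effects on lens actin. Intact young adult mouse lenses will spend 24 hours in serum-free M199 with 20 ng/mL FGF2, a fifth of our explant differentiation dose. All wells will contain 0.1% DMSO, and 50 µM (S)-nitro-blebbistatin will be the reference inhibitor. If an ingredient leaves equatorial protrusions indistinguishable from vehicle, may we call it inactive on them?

The solvent is the obvious worry, but yours is matched throughout and below the tolerated 0.2%. My concern is a maintenance supplement scaled from a recipe for inducing change. A fraction of such a dose can still alter the baseline, and a response already pushed toward its floor cannot fall much further.

Here FGF2 itself suppresses basal protrusions. An ingredient that does likewise could resemble vehicle and be wrongly cleared.

Explant doses are no guide for whole mouse lenses, which stay near normal for a day at about 1 ng/mL. Even 5–25 ng/mL reduces protrusions further and tightens tip packing. Give every group 1 ng/mL, and lower the reference inhibitor to 40 µM, since 50 makes fibers abnormal. These doses rest on mostly qualitative imaging, so before classifying any ingredient, confirm that vehicle lenses retain the smooth hexagonal tips and more posterior lamellipodia of freshly fixed ones.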